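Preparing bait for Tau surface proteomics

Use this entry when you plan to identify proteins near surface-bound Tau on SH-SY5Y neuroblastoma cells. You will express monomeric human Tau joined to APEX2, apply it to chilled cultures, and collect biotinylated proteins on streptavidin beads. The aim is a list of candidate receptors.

An empty list could wrongly suggest that there are no receptors, because N-terminal APEX2 can abolish Tau's binding despite lying far in sequence from the heparin-binding repeats.

1. Put APEX2 at the C-terminus, since that fusion binds dose-dependently.
2. Apply fusion, untagged Tau and free APEX2 separately at 200 nM for 30 minutes at 4 °C, to compare against normal binding and background.
3. Wash cold and blot beside inputs and untreated cells, to see what stayed bound.
4. Screen only if the fusion binds like untagged Tau and above free APEX2.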